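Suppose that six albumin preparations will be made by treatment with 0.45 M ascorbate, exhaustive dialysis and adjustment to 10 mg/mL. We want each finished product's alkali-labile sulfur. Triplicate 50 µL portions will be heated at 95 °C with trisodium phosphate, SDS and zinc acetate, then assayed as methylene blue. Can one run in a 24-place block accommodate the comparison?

Overloading is the usual fear, but 0.5 mg per tube lies well within the proportional range, which extends to 1.25 mg.

More striking is the concentrated additive common to every preparation, since a weak interference becomes strong when enough material is present. Ammonium acetate, used as a mass spectrometry buffer, slows enzymatic iron-sulfur cluster assembly, possibly by competing for iron. Ascorbate at 0.45 M likewise depresses albumin's sulfide yield in NaOH at 80 °C, for unknown reasons, and replication would not correct that bias.

To interfere, however, the additive must reach the reaction. Here dialysis removes it, and the dialysed product is what we want to measure. Nor will it be missed, because alkaline release requires no reductant.

One run therefore suffices for eighteen samples, five standards and a blank. Proceed with about 0.2 M phosphate, 0.12 M SDS and 40 mM zinc, shaking the capped tubes for 45 minutes.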